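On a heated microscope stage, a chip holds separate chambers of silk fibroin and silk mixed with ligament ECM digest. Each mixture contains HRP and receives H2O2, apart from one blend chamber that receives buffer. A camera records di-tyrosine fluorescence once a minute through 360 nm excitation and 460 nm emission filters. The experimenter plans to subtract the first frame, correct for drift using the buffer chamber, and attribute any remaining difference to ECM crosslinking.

**What would those corrections overlook?**

They would miss background lost through the reaction itself. With HRP and peroxide, ECM can darken for about ten minutes, increasingly so at higher peroxide doses. The first frame comes before this darkening, and the buffer chamber never experiences it. Silk's strong signal can mask it in blends.

**Which chambers should be added, and how are they analyzed?**

Add ECM alone at the matching concentration with both reagents, and ECM without HRP for drift. Keep illumination and chamber depth identical. Find the frame, tmin, where the reacting ECM's average intensity bottoms out. Calculate E(t) = F(t) − F(tmin) thereafter, and report D = F(0) − F(tmin) separately. Evidence beyond meniscus ECM is lacking, so these chambers also establish whether ligament dips at all.

**Can the blend's extra brightness be assigned to ECM crosslinking?**

It cannot, because the components may interact. Compare the first-frame-subtracted blend with first-frame-subtracted silk plus E(t). A surplus could arise from additional crosslinks or from reduced darkening. If adding D to the blend's plateau alters the interpretation, leave it unresolved.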